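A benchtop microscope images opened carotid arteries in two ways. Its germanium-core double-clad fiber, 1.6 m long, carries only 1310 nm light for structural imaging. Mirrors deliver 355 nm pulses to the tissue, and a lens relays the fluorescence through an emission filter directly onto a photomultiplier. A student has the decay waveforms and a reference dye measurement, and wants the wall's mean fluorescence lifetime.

Question 1. When does a fiber of this type distort a lifetime measurement?

It does so when it carries both ultraviolet excitation and returning emission. With a cladding launch, the fiber fluoresces mainly near its input, producing a burst that precedes the tissue signal by about 10 ns per meter. Averaging over both pulses underestimates the lifetime, so the earlier one must be excluded with a time gate.

Question 2. Does that happen in this microscope?

It does not, because the fiber carries only infrared light. The ultraviolet pulses and the fluorescence both travel through free-space optics. There is no launch-end burst to exclude, and the fiber's length has no bearing on the decay. Discarding the first 16 ns of the pulse would throw away most of the real signal.

Question 3. How should the student proceed?

She should use the ordinary calculation on the whole baseline-subtracted decay I(t). The intensity-weighted mean lifetime is τ = ΣtI(t)/ΣI(t) − t₀, with t₀ found by taking the dye's accepted lifetime away from its measured centroid.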